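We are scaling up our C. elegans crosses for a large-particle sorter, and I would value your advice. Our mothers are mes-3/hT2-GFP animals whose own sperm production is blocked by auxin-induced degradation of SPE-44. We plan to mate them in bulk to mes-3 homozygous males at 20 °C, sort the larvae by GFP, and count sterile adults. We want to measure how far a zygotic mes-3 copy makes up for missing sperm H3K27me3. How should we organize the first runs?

What catches my eye is that auxin stops your mothers from selfing, so they carry no fem-2 mutation. Sterility from unmarked sperm reportedly takes maternal fem-2(ts) together with mes-3/+. Your system may block selfing perfectly and still fail to sensitize the offspring. Fertile green worms would then look like complete zygotic rescue when there had been little to rescue.

Spend the first runs establishing a positive control. Make mes-3(bn35)/hT2-GFP; fem-2(b245ts), hold it at 15 °C, and draw both parents from it. To get mothers, warm L4 hermaphrodites to 24 °C and choose feminized, GFP-positive animals from the next generation. Make sure they leave no self-progeny.

The males stay at 15 °C throughout. Non-fluorescent sons of heterozygous mothers will give you unmarked sperm without another generation of breeding. Add a parallel mating with their heterozygous brothers, since you need marked sperm to distinguish the effect of the mark from that of offspring genotype.

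Do the matings at 15 °C and keep the offspring at that temperature as they develop. Initially, I would separate them by GFP as adults so that sorting cannot warm the larvae. Score hermaphrodites from at least three independent experiments. For each genotype, subtract sterility with marked sperm from sterility with unmarked sperm. The gap between those two differences estimates the protection you are after. Expect it to be modest, with nearly all homozygotes and well over half of heterozygotes sterile, and few sterile controls.

When that works, compare degron mothers with fem-2 mothers, giving both the same temperature history and rearing both broods at 15 °C. Test rearing at 20 °C separately with fem-2 mothers. Your design might pass, because the background requirement has neither comparative data nor a mechanism behind it, and cool rearing is simply what is known to work. Scale up only a version that retains the contrast, and attach the maternal genotype and temperatures to any claim about rescue.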